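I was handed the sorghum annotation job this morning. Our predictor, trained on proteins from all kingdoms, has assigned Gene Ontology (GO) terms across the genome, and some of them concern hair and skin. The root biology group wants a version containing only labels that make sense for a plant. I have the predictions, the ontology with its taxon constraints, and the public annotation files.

I could delete forbidden terms and their descendants, but that would cost the root group real biology. Epidermis development has been marked non-plant, yet epidermal cell fate specification, beneath it, is curated for root genes.

So I'll collect experimentally supported terms from all green plants, add plant-only terms, and include their ancestors. Wherever a constraint objects, I'll read the annotations, keep real plant processes, reject disguised computational predictions, and recompute the ancestors. Predictions outside that set will become hypotheses at the most specific allowed ancestor on every upward path, with the originals saved.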